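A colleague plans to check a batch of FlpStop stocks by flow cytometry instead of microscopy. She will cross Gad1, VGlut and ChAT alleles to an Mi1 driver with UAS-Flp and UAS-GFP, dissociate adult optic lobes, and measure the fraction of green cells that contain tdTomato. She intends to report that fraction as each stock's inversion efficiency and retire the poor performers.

This plan would retire usable stocks. Gad1 and VGlut alleles leave adult Mi1 dark, whereas ChAT labels most of these cells, and changing the detector does not remove that dependence on the pairing. A dark cell may or may not have inverted, so she should call her measurement the labelled fraction and assess inversion by PCR on sorted green cells.

For each dark allele, she should cross to nSyb-GAL4 with UAS-Flp and stain adults 5–7 days after eclosion. She should keep stocks that give red neurons, and check the others' cassettes by PCR before retiring any.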